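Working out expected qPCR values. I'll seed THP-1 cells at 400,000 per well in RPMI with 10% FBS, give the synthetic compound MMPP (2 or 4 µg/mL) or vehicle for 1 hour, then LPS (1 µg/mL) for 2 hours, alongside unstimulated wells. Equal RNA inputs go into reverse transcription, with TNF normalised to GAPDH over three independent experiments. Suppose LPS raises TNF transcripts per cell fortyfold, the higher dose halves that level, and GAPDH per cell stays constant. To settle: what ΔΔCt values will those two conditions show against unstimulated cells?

Let's put the definitions on the board. We take ΔCt as TNF Ct minus GAPDH Ct, then subtract the unstimulated ΔCt to get ΔΔCt. With near-perfect doubling, relative expression is 2 raised to the power of minus ΔΔCt. Because GAPDH per cell is constant, the TNF to GAPDH ratio follows TNF per cell, giving us 1 for unstimulated cells, 40 for LPS and 20 for LPS with the higher MMPP dose.

Now we ask what else differs between those wells. MMPP might injure cells and so appear anti-inflammatory. But losing cells removes their TNF and GAPDH together, leaving the ratio unchanged. To move our answer, damage would have to alter TNF relative to GAPDH, and we have already specified both per cell. Toxicity could bear on why TNF halved, although exposure lasts only three hours and stable GAPDH argues against wholesale RNA loss. It would not change these values.

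We also load equal RNA, which need not represent equal cell numbers. If treatment changed total RNA per cell by, say, 20%, both Ct values would shift by roughly 0.3 cycles, and the subtraction would cancel that shift. Amplification efficiency does not cancel in quite the same way, because TNF spans a fortyfold range. At 95% efficiency, however, our LPS value would move by only about 0.2 cycles, which leaves the reading intact.

So we expect a ΔΔCt of −log₂(40), or about −5.32, for LPS with vehicle, and −log₂(20), or about −4.32, for LPS with 4 µg/mL MMPP. Both are negative because both conditions remain above unstimulated expression, and the halving appears as a difference of +1 cycle between them.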